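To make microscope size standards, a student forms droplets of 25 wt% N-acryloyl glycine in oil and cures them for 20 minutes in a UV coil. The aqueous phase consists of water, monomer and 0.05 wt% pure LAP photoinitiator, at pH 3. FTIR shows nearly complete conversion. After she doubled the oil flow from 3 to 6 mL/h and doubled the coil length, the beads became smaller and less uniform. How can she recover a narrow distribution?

Most people would turn the oil flow back down, and here that is right.

A droplet detaches when drag overcomes interfacial tension γ. Their ratio is the capillary number, Ca = μU/γ, where μ is oil viscosity and U is oil velocity. As Ca rises, regular dripping gives way to jetting, which can yield smaller, more variable beads.

Ca can rise through either γ or U. Initiator powders made mostly of surfactant, such as TPO in Brij 58, lower γ and should be cut to the lowest loading that gels. Pure LAP brings no surfactant carrier, so that concern does not apply. Since U equals flow divided by channel area, doubling the oil flow simply doubled Ca.

She should keep the recipe, return to 3 mL/h and confirm that droplets detach steadily near the tip. Residence time is illuminated volume divided by total flow, so the original coil again gives 20 minutes. She can then measure about 100 beads in oil and accept the batch if the standard deviation is below 10% of the mean diameter.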